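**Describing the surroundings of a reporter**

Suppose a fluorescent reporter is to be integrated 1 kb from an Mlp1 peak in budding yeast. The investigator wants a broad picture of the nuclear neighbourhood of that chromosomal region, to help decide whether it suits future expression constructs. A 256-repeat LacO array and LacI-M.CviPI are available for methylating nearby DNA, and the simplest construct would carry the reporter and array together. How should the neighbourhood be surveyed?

Insert the array separately, about 6–9 kb from the nearest Mlp1 peak, measuring in both directions. These peaks mark pore attachments, and an array within about 3 kb of one finds several-fold to over tenfold fewer distant contacts than an array at that offset. Local counts hold fairly steady, so the combined construct would give a sparse picture with no sign of trouble. The offset list is richer but less specific, including many widely shared pore-associated regions. Assess the region using that list, and attribute its contacts to the array's position rather than to the reporter.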